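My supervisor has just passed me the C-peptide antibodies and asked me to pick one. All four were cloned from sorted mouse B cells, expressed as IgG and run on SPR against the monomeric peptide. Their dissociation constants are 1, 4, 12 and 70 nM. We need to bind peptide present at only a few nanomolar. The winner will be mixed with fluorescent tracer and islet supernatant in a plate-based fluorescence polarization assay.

I'll start with the 1 nM clone, once I've seen that its SPR curves fit properly, since tight binding lets me use little antibody and detect little peptide. Does it matter that these came from B cells? It would if I were putting them back as surface receptors, where soluble affinities can give the wrong order and I'd need occupancy and off-rates from the cells themselves. Here the IgG stays dissolved in a well, so the SPR ranking is a sound guide. Next I'll run the usual tracer titration and standard curve.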